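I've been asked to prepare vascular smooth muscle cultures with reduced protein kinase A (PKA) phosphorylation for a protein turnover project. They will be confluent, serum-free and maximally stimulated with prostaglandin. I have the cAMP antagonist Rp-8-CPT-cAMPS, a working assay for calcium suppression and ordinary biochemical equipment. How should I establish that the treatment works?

I need to detect a partial loss in a pathway driven flat out. Any endpoint satisfied by a little activity will miss it. Platelets with mildly inhibited myosin pull weakly yet look normal, probably because shape asks so little of the motor.

Calcium suppression is probably just as undemanding, running on one small PKA pool. If I relied on it, I would discard a useful treatment.

Bulk phosphorylation has its own reserve and can fall while that response holds, so I'll blot for PKA substrates. I'll use 1 mM antagonist, with basal lanes and an 8-Br-cAMP control matched to prostaglandin for band strength. I expect complete loss of the analog's increase and partial loss of prostaglandin's, and will accept that even if maximal calcium suppression is unchanged.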